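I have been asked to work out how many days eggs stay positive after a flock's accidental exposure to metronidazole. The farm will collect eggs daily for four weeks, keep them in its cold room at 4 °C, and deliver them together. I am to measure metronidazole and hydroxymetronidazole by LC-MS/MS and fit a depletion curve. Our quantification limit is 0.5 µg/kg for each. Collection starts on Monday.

My curve would mix clearance from the hens with loss in the cold room. A month at 4 °C can remove about 60% of the parent drug and three quarters of the metabolite. The earliest eggs would wait longest, flattening the curve, while weak positives could vanish and make the flock look clear too soon.

So I will arrange daily delivery, homogenise each egg on arrival, assay a portion and freeze single-use aliquots at −20 °C, where both compounds keep for a month.

If some eggs must stay chilled, I need a method suited to what remains. For a month, I multiply metronidazole by 0.40 and hydroxymetronidazole by 0.25. An egg laid with 1 µg/kg of each would hold about 0.4 and 0.25 µg/kg, both below our limit. That calls for solid-phase extraction with concentration, and validated matrix-matched calibration reaching below those values.

These factors rest on little evidence, so I will reassay stored aliquots to check them, and will not use them to adjust the curve. Each result will carry its storage time and temperature.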